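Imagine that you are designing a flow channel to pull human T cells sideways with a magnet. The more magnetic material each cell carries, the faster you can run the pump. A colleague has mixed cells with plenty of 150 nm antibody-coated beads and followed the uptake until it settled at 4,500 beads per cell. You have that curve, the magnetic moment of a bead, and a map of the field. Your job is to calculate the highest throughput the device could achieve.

A quick calculation from 4,500 could understate the achievable throughput by half or more. Magnetic force scales with bead number, so any shortfall in loading passes straight into your design.

Why distrust a flat curve? Because binding can stall with room left on the cell and nearly all the beads still floating around it. Perhaps only a small fraction have enough well-oriented antibody, and that fraction has been spent.

So before you size the pump, renew the beads. Give a million cells, in 100 µL of cold PBS with BSA, about 100,000 beads each for 30 minutes at 4°C, mixing occasionally. Spin for 10 minutes at 300 × g, pour off the liquid, and start again with unused beads. Measure twice-washed samples over one to five rounds, alongside antigen-negative cells, and put the load that no longer increases into your force equation.

This has been examined with very few products, so compare it with one incubation using the same total beads and time. If new beads bring no gain, you may design around 4,500.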